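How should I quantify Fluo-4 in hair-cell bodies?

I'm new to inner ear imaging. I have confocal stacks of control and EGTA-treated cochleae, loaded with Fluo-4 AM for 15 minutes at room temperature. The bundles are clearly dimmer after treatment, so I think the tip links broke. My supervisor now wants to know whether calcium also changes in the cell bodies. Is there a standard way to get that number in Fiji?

Accepted answer: Where you draw the box largely decides your result, and it belongs in the bottom half of the cell.

The area under the cuticular plate is packed with mitochondria and endocytic vesicles that seem to trap Fluo-4. Those spots remain bright after tip links break. Your gentle loading helps, but some trapping remains. You end up measuring f + (1 − f)r, where f is the trapped fraction of control fluorescence and r is the real cytosolic ratio. With both at 0.5, you get 0.75, and a box right at the top may show nothing.

1. Confirm that your stacks cover entire cells and that the somata aren't saturated. An exposure chosen for bundles may be too high.
2. Use Reslice to view cells lengthwise.
3. Run Plot Profile from bundle to base on several cells per group, noting where the spots end.
4. Draw a rectangle from halfway down the body to just inside the basal pole. If spots go deeper, start lower, with one rule for both groups. Keep bundle measurements separate.
5. Drop very bright, extruding cells and any with splayed bundles. Don't reject cells for dim bundles, since EGTA causes that too.
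6. Record integrated density if the rectangles are identical in size, or mean intensity otherwise. Divide by the matched control mean.

Expect the treated cells to be about half as bright, with plenty of scatter even among controls. The base probably responds because closing transduction channels hyperpolarizes the cell, which shuts voltage-gated calcium channels there. If you see little change, look for spots in your rectangles before calling calcium stable.

That rough size comes from chick tissue in 0.5 mM calcium and is uncalibrated fluorescence. Trapping is also inferred from how the signal looks and behaves, so rely on your own profiles to confirm the boundary.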